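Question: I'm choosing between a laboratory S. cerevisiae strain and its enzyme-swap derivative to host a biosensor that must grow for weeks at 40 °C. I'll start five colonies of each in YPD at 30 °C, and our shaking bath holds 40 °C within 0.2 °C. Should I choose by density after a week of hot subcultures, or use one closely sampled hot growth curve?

Best answer: Most people would ask about temperature drift, but your bath is steady enough. My concern is that the single curve tests cells built under different conditions, and organisms retain their past for a while. Nematodes reared at 24 °C instead of 20 °C, for instance, largely fail to form certain stress granules under an identical heat shock, possibly through acclimation.

Your yeast may initially run on enzymes and lipids made at 30 °C. That explanation is untested, but a real advantage can be undetectable for a day or two, so you could reject the better host.

Take the week. Start each lineage at OD600 0.1 at 40 °C, record its density every 24 hours, and reset it to 0.1 in fresh YPD. Complete about seven passages, more if densities are drifting, then compare the strains using each lineage's mean over the last three.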